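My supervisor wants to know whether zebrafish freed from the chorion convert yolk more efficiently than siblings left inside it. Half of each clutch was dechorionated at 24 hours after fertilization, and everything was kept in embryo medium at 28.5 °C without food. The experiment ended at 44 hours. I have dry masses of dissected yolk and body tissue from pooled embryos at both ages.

Animals released into water can swallow debris even when nobody feeds them, and that would inflate their apparent yolk efficiency. It takes a working mouth and gut, though. At 44 hours zebrafish have neither, so both groups lived on yolk throughout and there is no reason to screen for feeding.

I will use the ordinary calculation, dividing dry tissue gained by dry yolk lost for each half of each clutch. Then I will compare treatments within clutches and report the mean difference in conversion efficiency with its confidence interval.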